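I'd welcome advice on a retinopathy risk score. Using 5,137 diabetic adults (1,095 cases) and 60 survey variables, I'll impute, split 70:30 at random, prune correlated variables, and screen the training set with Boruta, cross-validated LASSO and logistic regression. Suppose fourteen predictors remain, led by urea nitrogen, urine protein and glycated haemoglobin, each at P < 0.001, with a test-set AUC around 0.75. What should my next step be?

I'll start with how retinal damage becomes a case in this dataset. If the survey records a reported diagnosis, unexamined disease gets left among the controls, and kidney markers could partly reflect closer medical attention. That could shift the absolute risks, but it is unlikely to create these associations, since hyperglycaemia damages the small vessels of both kidney and retina. It mainly sets what I can claim: with concurrent measurements, the score identifies existing retinopathy and does not forecast its onset.

Next the records pass through imputation, which comes before the split, so some test information can reach the training set. That could matter if missingness were heavy and the outcome helped fill the gaps. With modest missingness and predictor-only imputation, I'd expect little change in AUC, and fitting the imputation on training data alone settles it cheaply.

Then pruning and screening leave variables behind, and I wonder whether the leaders survived through a lucky split. Training holds about 3,600 people and 770 cases, which is ample for strong predictors. Sixty null variables would yield only about 0.06 hits at P < 0.001, and these three make physiological sense. Weaker members of the fourteen may swap with correlated neighbours, but I wouldn't expect the leaders to disappear. The test set, with about 330 cases, took no part in selection and gives a 95% interval of roughly 0.72 to 0.78.

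So I'd accept this as a credible, moderately discriminating model and go on to build the score. I'd fix the fourteen-predictor equation, express it as points or a nomogram, and check test-set calibration and net benefit against a simple model using glycated haemoglobin and diabetes duration, if available. Then I'd validate the unchanged score in an independent cohort with graded retinal photographs before using it to prioritise eye examinations.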